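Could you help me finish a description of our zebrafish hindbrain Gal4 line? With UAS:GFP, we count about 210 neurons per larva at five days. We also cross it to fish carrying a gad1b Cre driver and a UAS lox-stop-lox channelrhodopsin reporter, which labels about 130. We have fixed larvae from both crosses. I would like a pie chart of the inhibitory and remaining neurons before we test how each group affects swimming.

Your two numbers come from different fish, each with its own reporter insertion and requirements for labelling a cell. Although both depend on Gal4, the conditional reporter may reveal neurons that UAS:GFP does not. The 130 therefore need not all be among the 210. Any outside cells would enlarge your inhibitory slice and shrink the other, so neither 62% nor a remainder of 80 is justified yet.

In flies, comparable intersections can add up to nearly twice the parent count. That evidence is limited and supplies no correction for fish, so I would proceed as follows.

1. Make the decisive measurement in the Gal4, UAS:GFP larvae. Detect GABA by staining, or gad transcripts by in situ hybridisation. For each larva, divide the number of marker-positive GFP cells by all GFP cells. The marker-negative GFP cells are your remainder. Build the chart from these values.
2. To assess the fish intended for behaviour, count the parent and intersections for the major transmitter classes at matched ages, boundaries and imaging settings. Include glycinergic neurons in the hindbrain.
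3. Add the intersection counts. An excess over the parent beyond counting error indicates overlap, outside cells or both. A matching total does not prove nesting, because omissions can cancel additions.
4. Stain the intersections for GABA to test the purity of the gad1b population and its overlap with the others. If exclusive classes still outnumber the parent, suspect outside labelling. Even perfect purity would not place those 130 cells within the GFP pattern.
5. Compare soma positions, projections and brightness between genotypes. Examine siblings lacking Cre or Gal4 for leak.

Until the first step is done, present the two counts separately with genotype, spread and number of larvae. Name the stimulated population after its drivers, and acknowledge that neurons outside the GFP pattern could contribute to any swimming effect.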